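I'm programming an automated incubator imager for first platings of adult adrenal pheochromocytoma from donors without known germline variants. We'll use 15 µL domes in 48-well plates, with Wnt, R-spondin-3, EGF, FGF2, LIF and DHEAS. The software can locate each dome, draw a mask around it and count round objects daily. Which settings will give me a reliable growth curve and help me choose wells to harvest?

Most people would start by tuning detection within the dome mask, but that mask excludes the organoids you should expect outside the gel from about two weeks onward, sometimes later. Tile the entire well at 4×, from the floor through the dome. Fix one size threshold, exclude day-zero aggregates, and plot outside organoids, inside organoids and the dense cluster that often forms as separate series. Feed gently from a clear spot, checking the spent medium. Choose wells from those curves, then collect medium, floor rinse and dome, keeping both organoids and clusters.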